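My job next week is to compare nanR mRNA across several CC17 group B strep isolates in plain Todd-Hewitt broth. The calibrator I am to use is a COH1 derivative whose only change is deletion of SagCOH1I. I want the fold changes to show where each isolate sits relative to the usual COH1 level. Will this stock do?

I would worry if the calibrator lacked SagCOH1II, as BM110 does. Losing that restriction-modification system makes a strain easy to transform and drops its nanR below that of most CC17 isolates.

This deletion is in the other system, though. SagCOH1I methylates DNA, but removing it leaves transcription in broth unchanged. SagCOH1II is still there to methylate the site ahead of nanR, so the stock gives me the COH1 level. I'll harvest at equal OD600, normalize to gyrA, and use the assigned calibrator.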